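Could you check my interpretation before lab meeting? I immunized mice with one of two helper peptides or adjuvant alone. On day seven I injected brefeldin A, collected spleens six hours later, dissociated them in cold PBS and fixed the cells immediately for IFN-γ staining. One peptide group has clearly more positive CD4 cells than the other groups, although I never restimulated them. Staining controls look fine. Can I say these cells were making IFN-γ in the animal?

Yes, report increased IFN-γ production in vivo in that group. Signal without added peptide can mislead when cells are cultured before readout, because a proprietary serum-free medium can itself stimulate cells primed by just one immunogen. That situation calls for splitting the cells between that medium and protein-free RPMI. Your cells went straight from cold PBS into fixative, so no culture medium could have stimulated them. Apply the same gates to every sample, calculate the percentage of CD4 cells positive for IFN-γ in each mouse, and compare with the adjuvant controls.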